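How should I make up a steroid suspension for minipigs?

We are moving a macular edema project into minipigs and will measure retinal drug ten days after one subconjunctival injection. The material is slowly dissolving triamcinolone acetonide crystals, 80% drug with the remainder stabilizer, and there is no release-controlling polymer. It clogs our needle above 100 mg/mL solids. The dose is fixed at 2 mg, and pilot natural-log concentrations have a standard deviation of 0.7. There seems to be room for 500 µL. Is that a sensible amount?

Try 25 µL. With slowly dissolving particles, concentrating a fixed dose can raise retinal levels severalfold. Filling the available space buys scleral contact, but it may also hand more drug to the blood and lymph vessels of the conjunctiva, and big blebs can leak backward.

The number comes from dividing the dose by the drug fraction and by the highest solids concentration you can inject: 2 mg/(0.8 × 100 mg/mL) = 0.025 mL. Shoot replicate doses into vials and assay them, since crystals settle and stay behind in the hub. Increase the volume only as far as reproducible delivery requires. In the animal, place the deposit toward the back of the eye and log any backflow.

Support for this is narrow, the mechanism is unproven, and your steroid could behave differently, so run 500 µL alongside. Add only saline to make that arm, keeping steroid and stabilizer masses equal.

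A working expectation is 3 to 20 times more drug with the small injection. Animals per arm are roughly 1 + 16(s/ln R)² for 80% power at two-sided 5% significance. Your standard deviation of s = 0.7 and a cautious fold difference of R = 3 give eight.

Expect low concentrations in an eye this large, and set your quantification limit below what you anticipate in the dilute arm. Include any active metabolites. If you later test a melanin-binding compound, use pigmented pigs and assay retina separately from choroid and pigment epithelium, which can be tenfold richer in drug.

Finally, collect injection-site tissue shortly after dosing and again at a late time. If the large bleb is short of drug straight away, suspect leakage or incomplete delivery. If it starts level and empties sooner, suspect clearance.

Don't assume this advice extends to solutions, early peaks, polymer-controlled release or other routes.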